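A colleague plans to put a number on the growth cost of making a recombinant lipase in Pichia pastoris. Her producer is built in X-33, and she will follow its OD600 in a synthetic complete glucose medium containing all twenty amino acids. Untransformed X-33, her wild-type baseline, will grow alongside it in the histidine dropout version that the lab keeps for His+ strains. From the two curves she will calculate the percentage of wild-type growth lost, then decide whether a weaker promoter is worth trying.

The baseline needs changing before that percentage can guide anything. Despite being His+, X-33 grows more slowly in synthetic complete medium that lacks histidine. Holding back the control while feeding the producer would make the lipase look cheaper than it is, and could hide its cost entirely.

She should grow replicates of both strains in the same medium, with histidine. For each, she should fit ln(OD) against time over the exponential phase, then calculate cost = 1 − (producer slope / X-33 slope). Lag should be recorded separately, since it is unsettled how much of the histidine effect falls on lag and how much on rate. Parallel cultures without histidine will show how much the omission matters in her hands.

The phrase "of wild-type growth" also needs correcting. X-33 carries more than 70 mutations inherited from GS115, and feeding it removes none of them. Any claim about the lineage's wild type requires the ancestor, Y-11430. For the promoter decision, however, the untransformed host is the proper control, so she should use X-33, with both strains supplemented.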